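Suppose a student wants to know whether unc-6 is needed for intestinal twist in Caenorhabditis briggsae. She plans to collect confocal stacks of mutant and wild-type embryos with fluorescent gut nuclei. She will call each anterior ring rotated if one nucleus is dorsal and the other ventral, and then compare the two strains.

Question 1. Would normal nuclear positions show that the gene is dispensable?

Answer. They would not be enough. In C. elegans unc-6 mutants, membrane outlines reveal defective rotation in nearly every embryo, yet affected rings can have dorsal and ventral nuclei. That disagreement has no measured rate, and whether C. briggsae shares it is an open question.

Question 2. How can she test her scoring?

Answer. She should label membranes as well and image about 20 mutants and 20 controls in her intended mount, at a stage when C. briggsae rings have normally turned. Using the same stacks, she scores each ring blind, once by nuclei and separately by cell boundaries against the dorsal and ventral midlines in transverse projections.

Question 3. What should she use for the main experiment?

Answer. She needs low-intensity time-lapse imaging from before rotation to record direction, since a completed turn could have gone either way. For extent, she can keep nuclei if both scores agree, including in rings that fail to rotate. If defective rings often have dorsal and ventral nuclei, she should score by membranes.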